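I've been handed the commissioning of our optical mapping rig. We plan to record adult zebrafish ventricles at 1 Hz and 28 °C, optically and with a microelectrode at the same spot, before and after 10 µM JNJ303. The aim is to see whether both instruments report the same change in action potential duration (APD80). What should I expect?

A supposedly selective blocker and a signal built from many currents make me pause, since any second action gets booked to the named target. That probably happens with JNJ303, which prolongs zebrafish APD80 although its IC50 on the fish IKs channel exceeds 100 µM.

But the error requires that I name a current, and I'm only comparing instruments. Both watch the same membrane, so whatever lengthens the action potential lengthens it for both.

I expect roughly 16% prolongation, matched between the two if the rig is sound. I'll go ahead, average about ten beats per condition, and plot the optical change against the electrode's for each heart.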